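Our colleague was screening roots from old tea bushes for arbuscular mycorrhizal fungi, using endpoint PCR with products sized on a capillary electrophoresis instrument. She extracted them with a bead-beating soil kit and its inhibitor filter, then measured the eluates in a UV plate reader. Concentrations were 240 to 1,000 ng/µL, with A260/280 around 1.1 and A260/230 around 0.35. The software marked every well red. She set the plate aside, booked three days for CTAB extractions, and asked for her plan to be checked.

The CTAB work should wait, because nothing yet shows that these extracts fail. A plate reader, like any spectrophotometer, reports what absorbs ultraviolet light. It cannot say whether those compounds inhibit polymerase in a diluted reaction. Extracts of phenolic-rich roots that have passed an inhibitor filter can amplify with ratios this low, since a short, multicopy target needs little template. CTAB extracts can look slightly purer and give nothing, and adding PVP is no guarantee. She could spend three days replacing usable DNA with something worse.

She should retrieve the plate and proceed as follows.

1. Dilute each well by its reading divided by 20, here 12- to 50-fold, to a nominal 20 ng/µL. The readings are probably inflated, but this should still leave enough target.
2. Add 2 µL to a 25 µL Taq reaction containing 1 µM each of AMV4.5NF and AMDGR. Include a no-template control.
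3. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Keep every extract that gives a distinct peak near 300 bp, provided the control has none. Small peaks at much shorter lengths are probably primer dimers.
5. Repeat failures with more and with less template, and with a spike of amplifiable DNA. Suppression of the spike indicates inhibition, whereas a working spike points towards insufficient target.

Only persistent failures justify going back to the roots. If later work demands purity, she can add predigestion with proteinase K and β-mercaptoethanol to the kit procedure. Extraction then takes two to three hours instead of 60 to 90 minutes, and better detection has not been demonstrated.

This advice rests on limited evidence from colonised coffee roots, so her own trial must confirm it for tea. Success would not validate the extracts for quantitative PCR, long amplicons or community sequencing, and the product's identity needs confirming by sequencing.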